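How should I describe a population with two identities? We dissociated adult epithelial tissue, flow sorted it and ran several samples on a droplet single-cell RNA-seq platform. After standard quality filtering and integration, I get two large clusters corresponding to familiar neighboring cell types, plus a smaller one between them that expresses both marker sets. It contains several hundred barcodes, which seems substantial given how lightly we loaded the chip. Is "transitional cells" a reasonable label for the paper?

Treat them as suspected doublets for now. Light loading reduces chance encounters in droplets, but does nothing about cells that never came apart. Epithelial junctions can withstand enzymes, and sorting lets some attached pairs through. Estimated doublet rates can therefore approach a third even when the platform predicts under 10%. Expect the excess among types that adhere to each other, even if other combinations are rare.

Here is how to decide.

1. Go back to unintegrated data and cluster sample by sample. Score cell cycle, and preserve proliferating clusters with distinctive genes such as Mki67.
2. Compare UMIs and detected genes. Pairs should exceed both proposed parents.
3. Search for markers that distinguish the middle cluster from both parents. Pairs should have none.
4. Run DoubletFinder with 20% expected doublets, pN = 0.25 and a pK chosen by sweeping each sample. See whether calls pile up in your cluster.
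5. Calculate each parent's mean normalized expression, A and B, and build the synthetic mixture (A + B) / 2. A correlation of at least 0.99 with your cluster's mean supports doublets. Check A and B individually too, since relatives already resemble each other.
6. If steps 2 through 5 all point to pairs, exclude the cluster and report it as putative doublets. Combine the cleaned samples and repeat with 10% expected to find smaller doublet clusters.

You can estimate the overall rate from the mixed and parent barcode fractions as fAB / (2 × fA × fB). It overestimates when pairing is nonrandom or the mixed cluster is big. For extreme values, look into dissociation quality, ambient RNA and real cells within the cluster.

This is computational evidence with pragmatic cutoffs, so keep any cluster with singlet-sized libraries or its own markers. Ask whether it appears with different dissociation methods and agrees with lineage tracing. Use "transitional" only after in situ staining or imaging-verified isolation shows both programs in one cell.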